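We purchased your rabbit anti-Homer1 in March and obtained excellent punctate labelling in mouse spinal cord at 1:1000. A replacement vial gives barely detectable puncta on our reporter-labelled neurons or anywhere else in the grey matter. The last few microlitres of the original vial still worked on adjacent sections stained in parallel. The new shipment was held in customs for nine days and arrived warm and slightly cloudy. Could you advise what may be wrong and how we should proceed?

The replacement antibody was most likely damaged in transit. Nine days without cooling and a cloudy solution suggest aggregation or microbial growth, and your parallel staining with the original vial effectively rules out the tissue, secondary and protocol. A weaker production lot is also possible if the lot numbers differ, although that would not readily explain the cloudiness.

We recommend replacing the vial, as follows:

1. Stop using it for experiments, but keep it at 4°C in case it is needed for examination.
2. Send us the order number, both lot numbers, the tracking record and a photograph of the vial with your replacement request. Please include images of the parallel staining taken at identical settings.
3. Specify the March lot, if it is still available, and cold shipment early in the week. Giving us your customs broker's details, or using a local distributor, should reduce the risk of another delay.
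4. On arrival, check that the solution is clear and store it according to the datasheet, in small aliquots if it is to be frozen.
5. Test it at 1:500, 1:1000 and 1:2000 on spare sections, against any remaining original antibody or your earlier images. If a vial that arrives cold also fails and shares the cloudy vial's lot number, a lot problem is likely and you should request a different one.

If you need to stain in the meantime, centrifuge a portion at about 12,000 g for ten minutes at 4°C and try the supernatant at 1:250 and 1:500 on expendable tissue. This removes aggregates but cannot restore lost activity, so we would not use it for synapse counts, where faint puncta would be missed.

Valuable unstained sections can wait in cryoprotectant at minus 20°C. Please keep the weakly stained ones too, as they can often be unmounted in PBS and restained with working antibody.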